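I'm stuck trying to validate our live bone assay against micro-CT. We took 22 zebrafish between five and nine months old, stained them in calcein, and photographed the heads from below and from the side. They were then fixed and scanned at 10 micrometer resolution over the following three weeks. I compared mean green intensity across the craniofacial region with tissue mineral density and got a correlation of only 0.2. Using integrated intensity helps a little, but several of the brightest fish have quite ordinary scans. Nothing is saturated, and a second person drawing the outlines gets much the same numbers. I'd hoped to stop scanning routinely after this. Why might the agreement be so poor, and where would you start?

Most likely the two methods are measuring different things. Calcein binds accessible mineral surfaces, especially those actively mineralizing, whereas tissue mineral density describes how mineralized the existing bone is. A young, fast-growing fish can therefore be very bright with ordinary density. Integrated intensity probably helps because it includes size.

I'd start with the data you have. Pick one superficial bone, such as the opercle, and outline it in both datasets. Compare calcein-positive area and integrated intensity with bone volume and total mineral content, then check whether any relationship survives adjusting for standard length. Color the points by age. If the bright outliers are the youngest fish, growth is the likely explanation.

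Next I'd suspect the whole-head outline. The photograph favors superficial bone and is dimmed by pigment and tissue, while CT includes everything. Clearly better agreement for a single bone would point to this. The outline also includes breeding tubercles on the lower jaw in both sexes. These skin spikes have dead, keratinized caps that take up calcein and shed periodically, adding a variable signal unrelated to mineral. Their share is uncertain, so check the side views of your brightest fish for protruding green cones, then exclude the tubercle areas and their glow in every fish and see if agreement improves.

The CT values may also be limiting. Many skull bones are only a few voxels thick at 10 micrometers, so partial volume effects make density depend on thickness. Check whether the two track each other, and rescan a few heads at 5 micrometers or finer. If density varies by only a few percent among these fish, there is little to correlate anyway, and with 22 animals your 0.2 has a confidence interval of roughly minus 0.25 to 0.55.

Finally, plot density against scan date, and fluorescence against staining batch. Three weeks in unbuffered fixative can remove mineral. Next time, fix for 24 hours in buffered formaldehyde, store in 70% ethanol, and scan with a phantom.

For a fairer validation, include fish with a known mineralization deficit and see whether both methods detect it. If your question is bone formation, use calcein followed by alizarin red a few weeks later and measure the new growth. If it is density, keep CT for endpoints and use calcein to screen.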